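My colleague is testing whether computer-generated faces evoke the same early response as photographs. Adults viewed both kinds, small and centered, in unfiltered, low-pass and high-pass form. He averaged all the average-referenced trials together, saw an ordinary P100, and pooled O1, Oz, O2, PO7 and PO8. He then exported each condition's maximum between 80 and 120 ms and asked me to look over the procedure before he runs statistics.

The export should be redone, chiefly because of the pooling. High-pass faces like these can produce a trough at O1, Oz and O2 while lateral electrodes show a crest. Averaging them would cancel part of one condition's P100. His overall waveform offers no reassurance, as the unfiltered and low-pass trials can outweigh that trough. Removing Oz alone would leave two suspect channels.

Not every laboratory sees this pattern. He should look for it in separate traces and 100 ms topographies for all six conditions, then use PO7 and PO8 throughout, provided both always peak positively. O1 and O2 are acceptable only if they pass the same test.

His window is also too tight. A high-pass peak can fall near 140 ms, although neither its relative timing nor its relative size is agreed. He should begin with 60 to 140 ms and push the end later for all conditions if peaks crowd it. At each electrode, he should take every participant's tallest local peak per condition, check that it precedes the N170, and then test face source, filtering and hemisphere.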